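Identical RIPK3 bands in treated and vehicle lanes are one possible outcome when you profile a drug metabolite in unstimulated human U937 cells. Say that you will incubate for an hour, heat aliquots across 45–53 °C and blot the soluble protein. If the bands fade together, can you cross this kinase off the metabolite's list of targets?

No. Even GSK′872, an inhibitor that binds purified RIPK3, yields no detectable shift on such blots from unstimulated U937 cells.

Switch to purified human kinase domain, using 6.5 µg with SYPRO Orange dye in 25 µl. Dilute the metabolite threefold from 30 µM, with vehicle and 30 µM GSK′872 controls. Compare melting temperatures over 25–80 °C at 1 °C per minute, then confirm by measuring kinase activity. This tests binding outside cells. If only GSK′872 registers in each assay, mark the domain as an unlikely target.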